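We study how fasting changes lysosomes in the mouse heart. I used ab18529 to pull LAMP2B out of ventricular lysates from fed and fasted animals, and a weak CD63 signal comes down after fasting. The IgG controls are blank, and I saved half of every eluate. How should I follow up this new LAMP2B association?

First blot the saved material with a LAMP2A-specific antibody validated for mouse. Your capture antibody can bring down considerable LAMP2A, whose partners include CD63 and Alix, and blank IgG lanes cannot exclude that. The evidence comes from a single human cell line, so heart needs its own check.

If LAMP2A is present, repeat in fasted tissue lacking only LAMP2A, confirming that the input retains LAMP2B and CD63. Credit LAMP2B only if CD63 recovery survives that deletion and vanishes when LAMP2B is deleted. Until then, leave the isoform unassigned.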